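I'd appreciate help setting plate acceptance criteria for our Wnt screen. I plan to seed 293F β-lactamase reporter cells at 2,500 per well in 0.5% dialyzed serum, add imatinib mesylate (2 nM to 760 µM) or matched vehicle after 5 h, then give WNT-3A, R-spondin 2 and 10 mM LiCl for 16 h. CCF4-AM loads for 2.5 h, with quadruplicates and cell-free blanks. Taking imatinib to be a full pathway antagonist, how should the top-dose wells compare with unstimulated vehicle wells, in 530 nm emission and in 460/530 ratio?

The 530 nm signal comes from uncleaved CCF4, which accumulates only in cells with active esterases and intact membranes. A harmless full antagonist would therefore leave green emission and the 460/530 ratio close to unstimulated values.

The difficulty is whether cells survive the top dose. Imatinib is a lysosome-accumulating weak base that commonly becomes cytotoxic at tens of micromolar. At 760 µM it is roughly tenfold or more above that range, for 16 hours, with little serum protein to bind it. Precipitation may limit exposure, but is unlikely to bring it down to a tolerated level. Extensive death is expected, and dead cells retain little dye. Ratioing corrects modest cell loss, but cannot rescue two signals that are mostly background.

The top-dose wells should therefore show 530 nm emission far below unstimulated vehicle, probably near the cell-free blanks. Their raw ratio will drift towards the blank's, and their blank-subtracted ratio will be erratic, possibly resembling full inhibition by accident. These wells should not define plate acceptance. Use stimulated and unstimulated vehicle for the window and Z′ (for example, at least 0.5), and accept imatinib points only where blank-subtracted green emission remains comparable to that of healthy vehicle wells, confirming that range with a viability assay.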